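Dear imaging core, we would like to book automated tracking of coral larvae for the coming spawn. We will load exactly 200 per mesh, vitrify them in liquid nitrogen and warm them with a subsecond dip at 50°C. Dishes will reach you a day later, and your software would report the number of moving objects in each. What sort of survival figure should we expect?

Thanks for the details. Your measurement gives every moving object the same weight, however much of an animal it contains. That becomes a problem after any process that can divide a specimen without killing the parts, because several detections then trace back to one original. Here the tracker would credit each mobile piece as a rescued larva, so expect the figure to err high. It could even exceed 100%, although we can't predict the number for your species.

Coral larvae appear to crack during vitrification and warming, leaving pieces with normal shape and swimming. The evidence is limited, but counts may overstate recovery in whole larvae two- to threefold, and a hot dip doesn't remove the concern. You are unlikely to notice by eye, as a body with a third of the volume is still about 70% as long.

Please also send untreated and cryoprotectant-only larvae of the same batch and age. The latter will help reveal shrinkage unrelated to cooling. We'll restrict the count to normally shaped, directional swimmers, photograph about 100 per group against a micrometer, and calculate volumes from fitted ellipses. You will receive swimmers per larva loaded together with the treated-to-control median volume ratio. If volumes have dropped, present the percentage as swimmer yield, an upper limit on whole-larva survival.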